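It is easy to blame the donor when blood cells treated with alpha-1-antitrypsin fail to yield an anti-inflammatory medium. Yet some commercial preparations work and others hardly do, at identical concentrations. The difference probably lies in a thiol group freed during manufacture.

Similarly, slightly dim gold nanoclusters need not mean poor technique. The albumin used to grow them may have been defatted, losing fatty acids that aid emission. In both cases, a reagent's production history shows up as an experimental finding.

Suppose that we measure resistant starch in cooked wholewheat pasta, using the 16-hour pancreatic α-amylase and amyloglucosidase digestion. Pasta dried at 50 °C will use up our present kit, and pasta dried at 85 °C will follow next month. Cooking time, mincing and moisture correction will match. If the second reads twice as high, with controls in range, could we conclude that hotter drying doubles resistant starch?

Treatment and reagent supply would change together, and since no label captures everything about a biological product, either could explain the step. The amylase corresponds to the antitrypsin or albumin, except that no responsible ingredient is known. A lot that left more starch undigested would earn the dryer undeserved credit.

In uncooked wheat wholemeal, a new α-amylase lot is enough to double the value, while kit controls and purified starch remain nearly constant. The size varies among flours, so even simultaneous comparisons can depend on the lot. Cooked foods are untested, so treat this as a suspicion to settle before concluding anything.

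1. Record the lots and retain both dried pastas.
2. Cook and assay at least three independent batches of each, side by side with one lot, including reference wholemeals.
3. Repeat with a second lot, leaving other reagents unchanged.
4. Claim a doubling only if both lots show it. Otherwise, report each ratio.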